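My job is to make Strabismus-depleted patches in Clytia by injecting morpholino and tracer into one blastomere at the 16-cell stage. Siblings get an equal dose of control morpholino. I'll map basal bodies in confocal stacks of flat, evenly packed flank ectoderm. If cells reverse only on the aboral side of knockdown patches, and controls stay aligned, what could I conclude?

A patch that turns its neighbours makes me ask whether producing the patch was enough. Handling can imitate an agent, as when plant stems shaken with solvent yield chromosome-doubled shoots without the doubling drug. In Clytia, a badly integrated graft, bulging as a rosette within a ring of stretched cells, can become an aboral pole without knockdown. That's why grafts need scoring in three dimensions.

But this requires distorted tissue. My patches grow in place, the epithelium is flat, and the controls share the injection. Reversal that spares oral and lateral neighbours is also what core polarity knockdown gives when Wnt3 isn't close enough to mask it. I'll compare angles as planned, with embryos as replicates, and could conclude that the knockdown alters neighbouring cells' polarity.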